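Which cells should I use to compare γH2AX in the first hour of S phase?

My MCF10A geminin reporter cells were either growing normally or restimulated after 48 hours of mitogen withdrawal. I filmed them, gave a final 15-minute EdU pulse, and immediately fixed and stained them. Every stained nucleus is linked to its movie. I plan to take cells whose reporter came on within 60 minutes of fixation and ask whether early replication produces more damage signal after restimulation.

Move the window for the restimulated group before comparing anything. Reporter onset indicates APC/C-Cdh1 inactivation, and in the first cycle after starvation, EdU takes roughly another hour to become detectable. Your gate would compare replicating controls with restimulated cells that mostly show no synthesis yet, which could hide a real γH2AX difference.

Your EdU channel lets you place the window. Call onset with the same algorithm in both groups, then sort cells into 20–30 minute bins by time from onset to fixation, ideally with more than 50 cells each. For each group, find the time d at which median EdU climbs above the reporter-low G1 level and stays there. Select cells fixed between d and d + 60 minutes after onset.

Expect windows of about 0–60 minutes for controls and 60–120 minutes for restimulated cells. That shift is not widely validated, so use your own values and check them across replicates. Also view individual EdU intensities on a log scale, because some cells start ahead of the median and very slow synthesis may go undetected.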